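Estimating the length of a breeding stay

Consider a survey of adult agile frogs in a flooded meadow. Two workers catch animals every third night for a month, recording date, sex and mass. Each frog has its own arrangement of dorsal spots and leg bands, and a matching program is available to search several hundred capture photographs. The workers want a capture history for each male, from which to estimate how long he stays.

Reliable histories depend chiefly on how the animal is presented to the camera. A dried, seated frog conceals part of its leg pattern. Even under shade, its uneven surface produces shadows that mask real marks and supply spurious ones. Immersion removes most of this shading along with the gloss, while restraint keeps the same markings visible at every capture.

Rinse the frog, then transfer it to an unpatterned dish containing enough clean, amphibian-safe water to cover it. One worker holds the ankles, clear of the bands, and briefly immerses the animal back upwards. The hind legs are guided gently rearwards, never twisted or pulled straight. The other worker photographs the entire frog perpendicular to its back once the water settles, excluding direct light and flash. Align the images and submit both body and legs for matching.

Expect the correct individual usually to head the candidate list. Experience is limited to indoor, within-season work on one population, however, so confirm the ranks of known recaptures under your own conditions.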